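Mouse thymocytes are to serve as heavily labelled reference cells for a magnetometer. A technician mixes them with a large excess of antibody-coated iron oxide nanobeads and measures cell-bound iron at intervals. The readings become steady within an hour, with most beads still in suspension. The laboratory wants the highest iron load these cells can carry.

A first plateau may represent only half the attainable load, possibly because just a minority of beads bind well. Leftover beads therefore do not prove that the cells are full. Pellet the cells, discard the liquid, and incubate with fresh beads for 30 minutes at 4°C. Repeat until iron per washed cell stops increasing, allowing for background on antigen-negative cells treated alike. Plan on about three rounds. Few products have been tested, so let the measurements decide: if new beads add nothing, accept the original value.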